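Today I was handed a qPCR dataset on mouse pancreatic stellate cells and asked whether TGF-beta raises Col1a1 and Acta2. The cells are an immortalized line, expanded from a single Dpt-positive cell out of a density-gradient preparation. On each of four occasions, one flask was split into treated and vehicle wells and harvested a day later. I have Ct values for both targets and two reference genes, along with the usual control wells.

My first thought is whether these wells could hold two cell types. Primary gradient preparations from mouse pancreas can carry a large mesothelial population that retinoid and FABP4 checks miss. With that material, I would look at Msln, Upk1b and GPM6A before interpreting a change, since it might reflect the mixture.

This line, however, descends from one cell, and that cell expressed the fibroblast marker Dpt. Any mesothelial neighbors in the original band were left behind at cloning. I have no co-purified population to measure or sort away, so the standard analysis applies.

I will inspect the no-template and no-reverse-transcriptase controls and make sure the reference genes hold steady under treatment. Then I will subtract the mean reference Ct from each target Ct, and subtract the vehicle value from its matched treated value. Provided amplification is close to fully efficient, fold change is 2^(−ΔΔCt). I will run paired statistics on the ΔCt values across the four occasions and report the outcome as the response of this line.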